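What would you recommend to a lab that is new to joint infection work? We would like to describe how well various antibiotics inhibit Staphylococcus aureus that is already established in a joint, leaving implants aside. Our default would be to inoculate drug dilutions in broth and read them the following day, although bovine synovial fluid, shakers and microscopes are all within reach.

Work in the synovial fluid, keeping broth for comparison. Broth dosed at inoculation lacks the microscopic aggregates and visible clumps that infected joints can contain. Shaking S. aureus in bovine fluid produces the first and then the second within hours. Inhibition there can demand much more antibiotic, particularly when treatment starts late. Laboratories don't all find the same thing, so pilot your isolates, drugs and fluid. Measure aggregates over time, choose dosing times from those measurements, and test both sizes at comparable loads before drawing conclusions about any drug.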